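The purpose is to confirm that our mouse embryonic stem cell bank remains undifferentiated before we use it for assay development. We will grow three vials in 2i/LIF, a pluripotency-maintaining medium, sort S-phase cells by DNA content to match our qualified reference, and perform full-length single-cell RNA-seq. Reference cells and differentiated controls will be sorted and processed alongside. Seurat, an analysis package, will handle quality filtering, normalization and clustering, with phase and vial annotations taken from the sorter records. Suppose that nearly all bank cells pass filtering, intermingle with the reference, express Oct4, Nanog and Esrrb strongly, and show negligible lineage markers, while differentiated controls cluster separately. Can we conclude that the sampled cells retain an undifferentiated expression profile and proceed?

Could sorting for S phase hide differentiated cells? Differentiation lengthens G1, so an S-phase gate would underrepresent slowly cycling cells and exclude arrested ones. That would matter for estimating the differentiated fraction of an entire vial. Here, however, the conclusion concerns the sampled cells, and the gate matches the qualified reference. Mouse embryonic stem cells also spend much of their cycle in S phase, so this is a large part of the culture.

Might the software mishandle a population that is all in one phase? Expression-based cell cycle scoring is relative and can assign misleading phases to uniform samples. But these labels come from the sorter, which measured DNA content, and Seurat is only filtering, normalizing and clustering. That error has no route into the result. Filtering cannot be concealing a sizable abnormal population either, because nearly all the bank cells pass.

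Then is the intermingling real, or could processing have flattened the differences? If normalization or poor sensitivity had erased the distinction between cell states, the differentiated controls handled alongside would have merged with the reference too. They stay separate, so the assay can see the change being sought. Strong Oct4, Nanog and Esrrb expression with negligible lineage markers also supports the reading independently of the clustering. Oct4 alone can linger as cells leave the naive state, but Nanog and Esrrb fall early, which makes their presence informative.

Finally, does 2i/LIF make the bank look better than it is? The medium maintains naive cells and disfavors many differentiated ones. Yet the practical question is whether the vials yield undifferentiated cultures under maintenance conditions, and growing them this way tests exactly that. Agreement across three vials makes a lucky thaw an unlikely explanation.

Given those results, I am confident that the sampled cells retain an undifferentiated expression profile. The claim matches what was measured, and the controls support it. Go ahead with assay development as planned.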